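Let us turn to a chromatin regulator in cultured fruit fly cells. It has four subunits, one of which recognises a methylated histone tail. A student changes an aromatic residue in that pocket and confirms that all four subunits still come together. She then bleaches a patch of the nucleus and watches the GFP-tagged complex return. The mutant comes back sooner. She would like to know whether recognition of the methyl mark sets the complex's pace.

First, pull down both complexes and compare how much of their slow endogenous partners they carry per recovered complex. Why? Losing any such contact can speed recovery, even with every subunit present. Influenza polymerase shows the danger. Its cap-pocket mutant PB2 F363A assembles, loses most RNA polymerase II binding and moves about fourfold faster, while F404A keeps that binding and moves normally. Yet labs disagree on whether F404A is really defective. So our student needs a mutant that keeps its partners and, in her own binding assay, fails to recognise the mark.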